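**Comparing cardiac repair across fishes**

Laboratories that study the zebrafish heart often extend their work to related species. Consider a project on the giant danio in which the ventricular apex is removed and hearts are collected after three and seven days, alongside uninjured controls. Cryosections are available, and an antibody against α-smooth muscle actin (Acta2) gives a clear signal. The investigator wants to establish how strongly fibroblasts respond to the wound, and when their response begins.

Most people would begin by counting interstitial Acta2+ cells, as is usual in adult mammalian hearts. That practice cannot be assumed to transfer to fish. In the resected adult zebrafish heart, fibroblasts become more numerous and induce postnb and fn1a/b while acta2 shows no detectable increase. Conversely, broad metalloproteinase inhibition brings extra Acta2+ cells that lack a col1a2 fibroblast reporter. The stain can thus miss a real response or suggest a false one.

The zebrafish co-staining evidence is narrow, covering one reporter and one nonspecific inhibitor during the first week. Whether giant danio behaves similarly must be tested directly.

The essential step is to identify fibroblasts without relying on Acta2. Use a col1a2 or tcf21 reporter or, where no line exists, validated probes for those transcripts. Note that tcf21 also marks epicardium. Co-stain for Acta2, nuclei and an endothelial marker such as fli1a, since endocardium can transcribe col1a2.

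Process uninjured, three-day and seven-day hearts together, including vehicle controls if a drug is given. Use vascular smooth muscle to verify the Acta2 stain, but omit vessel-associated Acta2+ cells from scoring. Assign about 650 cells per heart to four classes: fibroblast label only, Acta2 only, both, or neither. Then calculate the following for each heart.

Fibroblast share = both / (both + Acta2 only)

A share near zero means that the Acta2 count is not tracking labelled fibroblasts. Because any label can miss cells, verify this with another marker or lineage tracing.

Finally, establish the strength and timing of activation from fibroblast numbers and from expression of the postnb and fn1a/b orthologues within those cells.

Where co-labelling is unavailable, report the Acta2+ cells as being of undetermined identity. Do not call them "myofibroblast-like" or credit them with contraction or scar formation.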